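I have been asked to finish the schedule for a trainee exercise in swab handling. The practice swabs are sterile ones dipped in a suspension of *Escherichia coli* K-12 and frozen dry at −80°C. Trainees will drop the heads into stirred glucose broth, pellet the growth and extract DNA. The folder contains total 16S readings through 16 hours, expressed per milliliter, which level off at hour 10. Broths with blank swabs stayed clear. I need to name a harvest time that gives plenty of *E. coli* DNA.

My only question is whether the 16S curve represents the organism we want. With an animal's swab it might not, because abundant species can set the plateau while something like *Histophilus somni* keeps increasing for hours. I would then need species-specific curves from known positives.

These swabs started sterile and received one strain, so no second population can be masking its growth. The 16S curve is the *E. coli* curve, and I will schedule the harvest for 10 hours without ordering another assay.

I will keep the swab loading, broth volume, temperature and stirring as recorded in the folder, since the timing depends on them. Each trainee will incubate one loaded swab and one blank, confirm that only the loaded broth turns cloudy, and pellet 1 mL. They will then extract the DNA and measure it by fluorometry. A cloudy blank will mean repeating the exercise with fresh materials.

If they inoculate at seven in the morning, they can freeze their pellets at five and extract the next day.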